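A conditional mouse allele is meant to keep a gene working until the enzyme Cre removes it. In one Atf4 allele, however, the added DNA disrupts splicing from the outset. Control mice already lack the protein, and removal appears inconsequential.

Inactive tetanus toxin should similarly leave flies normal, as a control for silencing their neurons. It can weaken behaviour anyway, possibly through indirect toxicity, understating the total deficit. Both controls are already partway, or all the way, to the treated state.

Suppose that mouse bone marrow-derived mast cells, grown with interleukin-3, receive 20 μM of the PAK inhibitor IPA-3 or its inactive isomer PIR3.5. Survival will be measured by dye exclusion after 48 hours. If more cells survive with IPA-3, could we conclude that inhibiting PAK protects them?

Both arms are interventions, and when the reference does more damage than the treatment, harm looks like benefit. PIR3.5 occupies the position of the added DNA and the disabled toxin, so "protection" might simply be its toxicity. In HL-60 leukemia cells it kills about nine in ten, far more than IPA-3. Mast cells may or may not respond that way.

The conclusion must wait for validation in these cells. Include untreated and vehicle groups, with both compounds at 5, 10 and 20 μM, at a fixed density to keep exposure comparable. Real protection should raise survival above vehicle. If PIR3.5 instead lowers it, report that, leave IPA-3's mechanism open, and test PAK's role with an unrelated inhibitor and genetic depletion.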